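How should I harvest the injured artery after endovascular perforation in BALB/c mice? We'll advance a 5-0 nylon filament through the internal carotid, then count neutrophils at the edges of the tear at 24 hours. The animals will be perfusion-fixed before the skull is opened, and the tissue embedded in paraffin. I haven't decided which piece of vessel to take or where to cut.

Best answer. People usually worry that such a small artery will decay during a slow dissection, but yours will already be fixed.

The harder part is that you must choose a piece of tissue to contain an injury made blind. A springy rod resists being turned, and inside a thin-walled tube it may go out through the side of a curve well before the place it was aimed at.

The textbook target is the carotid bifurcation, but your filament first has to round the bend where the artery enters the skull. If it exits there, a bifurcation sample would give you counts from uninjured wall, and would probably understate inflammation at the tear.

That proximal stretch appears to be the usual site in C57Bl/6 mice, with the sharp bend a likely but unproven explanation. Punctures seem more scattered in CD1 mice with a thicker filament, so strain or size probably matters. For BALB/c, treat it as a suspicion to check.

Start with freshly euthanized pilots and your 5-0 filament. Go about 2 mm beyond resistance and leave it in position. Open the skull laterally from the foramen magnum, remove the calvarium, and press gently on the cerebellum to ease the brain away. Follow the filament from the carotid canal and note its exit.

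Because animals vary, harvest generously in the study. Cut flush with the canal's inner opening and again beyond the bifurcation, retaining the beginnings of both branches. Section from the proximal end, and count only once you have identified the breach.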